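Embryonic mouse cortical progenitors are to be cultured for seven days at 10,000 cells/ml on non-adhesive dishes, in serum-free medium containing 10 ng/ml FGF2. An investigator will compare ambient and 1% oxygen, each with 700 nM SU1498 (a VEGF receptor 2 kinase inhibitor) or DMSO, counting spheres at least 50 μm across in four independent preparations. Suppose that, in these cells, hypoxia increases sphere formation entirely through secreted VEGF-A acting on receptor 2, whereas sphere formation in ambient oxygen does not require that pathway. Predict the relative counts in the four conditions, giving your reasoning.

A freshly plated progenitor receives FGF2 in every dish and begins dividing. At 1% oxygen, it also stabilises HIF over the first hours as the medium equilibrates, then secretes VEGF-A, which stimulates receptor 2. Brief reoxygenation during handling or counting cannot undo days of growth.

The cell also spends a week in SU1498, so toxicity or interference with FGF2 signalling could reduce spheres regardless of VEGF. To mimic a specific block, this would have to remove a substantial share of spheres. That is unlikely at a submicromolar dose, and general suppression would reveal itself in the ambient cultures.

Conversely, 700 nM is near the inhibitor's nominal half-maximal concentration, so some receptor signalling may persist. This could leave part of the hypoxic gain intact, but would not change the direction of the effect.

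The count should therefore be highest in 1% oxygen with DMSO. Ambient oxygen with DMSO and ambient oxygen with SU1498 should give similar, lower counts. In 1% oxygen with SU1498, the count should fall towards that ambient baseline, reaching it if inhibition is sufficient and remaining somewhat above it otherwise.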